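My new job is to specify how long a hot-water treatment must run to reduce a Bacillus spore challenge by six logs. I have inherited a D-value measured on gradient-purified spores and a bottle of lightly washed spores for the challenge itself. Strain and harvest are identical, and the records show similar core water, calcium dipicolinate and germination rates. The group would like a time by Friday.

Multiplying that D-value by six is tempting, but purification can lower wet-heat resistance while leaving all three recorded properties unchanged. My bottle probably needs longer, especially if it came from plates. Purely as arithmetic, a D-value half again as large would leave me with four logs. The evidence is too thin to supply a real factor. I will therefore measure survival from the bottle itself, in our liquid at our temperature, read the six-log time, add heating lag and a batch allowance, and confirm at the coldest spot.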